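A flask of hydrochloric acid in methanol is a standard way to strip a protecting group from a molecule. If that molecule has a very electron-rich ring bearing bromine, however, some product can emerge with chlorine there instead, probably because acid also reverses the bromination. The impostor looks so similar by proton NMR that it can go unnoticed.

The wider point is that a reagent chosen for one site is offered all the others, and a coarse measurement may not distinguish the results.

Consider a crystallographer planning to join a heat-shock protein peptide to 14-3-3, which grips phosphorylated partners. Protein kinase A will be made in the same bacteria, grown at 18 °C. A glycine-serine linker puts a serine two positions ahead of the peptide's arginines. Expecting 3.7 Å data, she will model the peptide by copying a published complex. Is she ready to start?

Her plan also trusts a reactive step to touch one place, then inspects the product too crudely to tell. The kinase is her acid, the linker serine her vulnerable bromine, and the blurred map her NMR spectrum. She could publish a convincing model of the wrong residues.

The particular danger, whose frequency is unknown, is that the kinase can apparently phosphorylate a serine with arginines just after it. Read backwards, that stretch resembles a normal site, and it can fill the groove in reverse. She should first redesign the linker without serine or threonine. With any crystals of the original, she should follow the density from the folded domain's last tryptophan, count residues to the phosphate, and refine both chain directions identically before naming the bound serine.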